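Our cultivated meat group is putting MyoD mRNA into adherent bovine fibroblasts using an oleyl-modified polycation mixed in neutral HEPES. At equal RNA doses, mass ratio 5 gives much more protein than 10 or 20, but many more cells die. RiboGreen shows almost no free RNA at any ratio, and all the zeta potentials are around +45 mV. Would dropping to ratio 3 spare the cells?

Hold off on reducing the polymer, and size all three preparations at the age when you dose them. Fully loaded, highly charged complexes can still clump when this kind of carrier is scarce. Clumps probably fall onto the monolayer, boosting protein and death together, so ratio 3 might be no kinder. If ratio 5 approaches a micron, mix that same composition at pH 5.4, with controls for buffer and polymer alone. Clumping is implicated if size and killing both decline. Then choose a dispersed, tolerated ratio that still drives differentiation, starting with 10.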